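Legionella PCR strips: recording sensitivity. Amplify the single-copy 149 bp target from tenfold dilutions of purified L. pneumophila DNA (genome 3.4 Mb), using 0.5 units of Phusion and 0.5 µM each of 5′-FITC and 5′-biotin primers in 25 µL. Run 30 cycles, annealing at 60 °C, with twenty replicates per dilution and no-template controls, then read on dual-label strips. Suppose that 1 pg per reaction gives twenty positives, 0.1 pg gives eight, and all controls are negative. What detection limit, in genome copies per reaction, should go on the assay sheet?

Let's convert mass first. At about 650 daltons per base pair, a 3.4 Mb genome weighs 3.7 fg. With one target per genome, 1 pg is about 270 copies and 0.1 pg is about 27.

Now suppose our recorded limit proved wrong. Could the strips have been reading primer dimers carrying both labels? Those should also appear without template, yet the controls are negative and positivity follows dose, so this is unlikely. Could the labels have impaired amplification? They sit at the 5′ ends, away from extension, and any penalty is already included in the measured sensitivity.

What the controls can't see is a misquantified stock, which would shift our copy number proportionally. Eight positives at 27 copies might suggest that, since sampling alone would almost never leave a tube empty. But the stock would have to be overestimated roughly fiftyfold to explain it that way. Thirty cycles leaving product near the strip's visual threshold is much likelier.

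We should record about 270 genome copies per reaction (1 pg purified DNA, 20/20 positive), as the lowest tested level meeting 95% detection. The 27-copy level gave only 40%. The exact 95% point probably lies between them, and claiming a lower limit would require intermediate dilutions.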